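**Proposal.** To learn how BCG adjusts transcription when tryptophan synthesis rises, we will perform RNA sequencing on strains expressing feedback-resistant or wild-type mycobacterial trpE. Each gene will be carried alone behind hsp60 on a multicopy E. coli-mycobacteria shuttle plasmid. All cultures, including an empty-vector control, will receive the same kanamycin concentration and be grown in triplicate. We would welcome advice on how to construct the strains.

**Review.** Readers may object that kanamycin alters transcription, but every culture receives it equally. My concern is that the perturbation has no off switch. A plasmid designed to disturb metabolism in the organism under study can also disturb any organism used to assemble it, sometimes enough to prevent its recovery.

Since hsp60 also drives expression in E. coli, building these plasmids in DH5α could deliver the wild type and no variant, leaving nothing to compare. Limited experience points to toxicity, probably from chorismate depletion or anthranilate excess. Supplying rich medium and cloning trpE without its partner should not be counted as safeguards.

Please specify direct electroporation of the variant ligation into BCG. Use dephosphorylated vector, desalt the reaction into water, and plate all recovered cells on 25 µg/mL kanamycin, budgeting three weeks for growth. State also that clones will be verified from the BCG colonies themselves, by junction PCR followed by digestion and sequencing of amplicons that include the promoter and whole coding region.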